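To find out whether peptides have formed β-sheets, structural biologists scatter X-rays from them and look for a peak at 4.8 Å. Yet some β-sheet fibrils lack that peak, possibly because their strands pack obliquely, and their sheets can be written off.

Microbiologists predict drug susceptibility in a cattle mycoplasma by sequencing the gene parC. Primers based on the reference strain skip a divergent second version, often the only one mutated. The mechanisms differ, but each test answers for one variety of its target while we think it answers for all.

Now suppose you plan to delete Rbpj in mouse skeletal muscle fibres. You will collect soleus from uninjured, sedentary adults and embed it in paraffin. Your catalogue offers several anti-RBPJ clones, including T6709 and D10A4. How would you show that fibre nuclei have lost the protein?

You too are asking one detector to vouch for every form of something, and whatever it cannot recognise will be scored as gone. Your antibody is the peak or the primer, and RBPJ in quiet muscle could be the overlooked variety. Intact fibres would then pass for deleted ones.

In mouse heart, T6709 appears to follow Notch activation, and can leave resting tissue almost blank although RBPJ is there. Labs disagree about this, and for muscle it is only a suspicion. So choose a total-RBPJ antibody such as D10A4, starting at 1:300 after pH 9 heat retrieval. Compare both clones on adjacent control sections, and require clear fibre nuclei there before scoring any knockout.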